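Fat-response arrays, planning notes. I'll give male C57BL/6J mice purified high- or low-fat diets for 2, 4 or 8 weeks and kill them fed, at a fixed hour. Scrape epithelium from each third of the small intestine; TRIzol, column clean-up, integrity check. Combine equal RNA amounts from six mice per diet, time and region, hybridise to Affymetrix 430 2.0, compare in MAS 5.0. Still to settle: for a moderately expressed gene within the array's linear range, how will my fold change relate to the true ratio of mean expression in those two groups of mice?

Mixing equal amounts of RNA makes each transcript's concentration in the pool the arithmetic mean of its concentrations in the six mice. Within the linear range, the signal follows that concentration, and probe affinity largely cancels because the same probe set measures both diets. MAS 5.0 scaling corrects overall brightness, provided most transcripts are unchanged, which is reasonable for this comparison.

Could one or two unusual mice drive a difference? They could: one mouse at seven times baseline, with five unchanged, would double the pool's level, just as a doubling in all six would. But the true group mean also doubles in both cases. Pooling loses the spread between animals, which I would need for claims about consistency or significance, but it preserves the mean that I'm asking about here. An unusual mouse has the same one-sixth weight that it would have if I measured each animal and averaged the values.

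The remaining error comes from RNA quantification, labelling and hybridisation, and should be modest for a gene well above background and below saturation. MAS 5.0 reports the comparison as a base-2 signal log ratio, so a value of 1 means twofold.

My fold change will therefore approximately equal the true ratio of mean expression, per unit of RNA, in those high-fat and low-fat mice at that time and in that region.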